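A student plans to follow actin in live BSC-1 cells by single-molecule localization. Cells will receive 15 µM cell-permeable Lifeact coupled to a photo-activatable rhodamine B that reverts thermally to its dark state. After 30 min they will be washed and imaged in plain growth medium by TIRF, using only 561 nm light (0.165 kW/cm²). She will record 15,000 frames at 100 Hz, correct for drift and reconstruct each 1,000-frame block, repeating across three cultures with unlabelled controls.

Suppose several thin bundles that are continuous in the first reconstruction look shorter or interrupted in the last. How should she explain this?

If she called this remodelling and turned out to be wrong, the likeliest culprit would be loss of usable probe. Unlabelled cells cannot reveal bleaching, and it would recur in all three cultures. Thin bundles have the fewest localizations, so they would break up first.

However, the recording lasts only 150 seconds at an intensity that is low for localization microscopy. Most of this rhodamine is in its dark form at any moment, absorbing very little at 561 nm, and molecules that revert thermally can be used again. Lifeact also exchanges on actin within about a second or less, while TIRF exposes only the bottom of the cell. Bleached probe is therefore replaced from a largely protected cytoplasmic pool. To open gaps in well-sampled bundles, the localization density would probably have to fall severalfold. Some decline is possible, but a loss that large is unlikely here, and it would make the whole field sparser as well as affecting these few bundles.

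A bundle could also lift out of the evanescent field, which reaches only roughly 100 to 200 nm. That could account for an individual gap, especially away from adhesions, although it would still be real movement. By comparison, the first and last 10-second reconstructions are 140 seconds apart, which is ample time for thin bundles to shorten, sever or disassemble.

She should explain the changes as most likely real actin rearrangement near the basal membrane, without claiming that every gap is a severing event. Her existing data can support this: she can plot localizations per block along stable neighbouring bundles and follow the changing ones through all 15 reconstructions. I would expect fairly steady neighbours, with ends that retract or gaps that persist and widen. Bleaching would become the better explanation only if counts fell broadly and gaps flickered at random positions.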